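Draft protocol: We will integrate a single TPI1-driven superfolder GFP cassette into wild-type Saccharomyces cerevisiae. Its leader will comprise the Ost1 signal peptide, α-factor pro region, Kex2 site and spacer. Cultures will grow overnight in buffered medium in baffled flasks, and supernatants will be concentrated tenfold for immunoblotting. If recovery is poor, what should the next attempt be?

Comments: Before adding anything, ask whether the design already fixes the same fault twice. A duplicate fix brings little gain and can increase losses elsewhere.

Here both fixes concern entry into the endoplasmic reticulum. The pro region rescues this GFP's posttranslational entry, but Ost1 works cotranslationally and needs no rescue. Quicker export adds no product, probably because bulk flow keeps up. Meanwhile, the hybrid is more prone to vacuolar diversion by Vps10, for reasons still unresolved, so the shorter leader can yield more. Findings elsewhere are mixed, so test this as follows.

1. Join Ost1 directly to mature GFP, retaining signal peptidase cleavage.
2. Blot cells and medium from single-copy integrants of both designs, comparing amount and size.
3. Look for GFP in vacuoles stained with FM 4-64.
4. If it is there and strain changes are allowed, remove domain 1 of Vps10, and confirm that carboxypeptidase Y stays intracellular.
5. For a different protein, compare yield and processing with Ost1 alone, the hybrid and the complete α-factor leader.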